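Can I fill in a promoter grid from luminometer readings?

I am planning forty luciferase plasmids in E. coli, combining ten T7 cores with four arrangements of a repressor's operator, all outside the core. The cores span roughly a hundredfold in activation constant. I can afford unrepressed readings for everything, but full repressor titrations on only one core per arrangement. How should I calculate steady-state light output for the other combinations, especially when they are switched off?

Each off-state reading will be the sum of background, transcription that more repressor could still suppress, and T7 transcription that persists at saturating repressor. That last part depends on the operator and grows with drive. Nobody has established its mechanism, but you can model it. A standard competitive-binding fit leaves it out, sends all forty constructs to one background, and overestimates repression.

Use G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

G is output and R is repressor level. Drive is x = T/K_A, polymerase level over the core's activation constant. Each core gets a K_A, each arrangement gets K_R, n and δ, and the rest is shared.

Start by putting a reporter in place of the polymerase and repressor genes to calibrate T and R. Next, titrate polymerase with no repressor to get α, β and m. Let m float, although 1.34 works for T7. Unrepressed readings at subsaturating polymerase then give the other K_A values.

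Throw out operators that produce expression on their own. Read all forty plasmids without polymerase as well, because a core and operator can create host-driven activity once joined. You can add that activity to β.

Now run your four repressor titrations at fixed drive. Make sure repressor expression continues upward across each plateau, or you could be fitting inducer saturation. A curve that reaches its no-polymerase control lets you omit δ at that drive, but not at higher ones. Where it stays above the control, fit δ along with K_R and n.

For plasmid reporters like these, expect predictions across a hundredfold drive range usually to land within 1.5-fold. That is averaged over whole curves, so it is no guarantee for the off state alone.

Save some wells to test each arrangement's predicted floor on a very different core, comparing on a log scale. Where it matches, fill in the grid by calculation. Where it misses, measure those combinations directly.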